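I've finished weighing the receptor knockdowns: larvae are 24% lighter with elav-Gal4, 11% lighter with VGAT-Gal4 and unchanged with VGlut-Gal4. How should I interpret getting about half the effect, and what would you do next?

The simplest reading is that the receptor acts partly in VGAT-Gal4 cells, with the remainder coming from other neurons. Those cells needn't be GABAergic, since in larvae the common line also labels GABA-negative neurons and includes the growth-regulating insulin-producing cells (IPCs). I wouldn't conclude that they account for half, either, because drivers differ in strength and effects on weight needn't add up.

There are three explanations worth considering:

- Another population contributes. Cholinergic and peptidergic neurons are the obvious candidates, so try ChAT-Gal4 and dimm-Gal4 (c929), which also includes IPCs. Glutamatergic neurons are less likely, provided that knockdown worked.
- VGAT-Gal4 gives weaker or later knockdown in the relevant cells. Add UAS-Dicer-2 for a long hairpin, or a second hairpin copy. An effect approaching 24% would favour this explanation.
- Some of the elav effect comes from its genetic background or expression outside neurons. Check it against both parental controls and repeat with nSyb-Gal4.

The most informative experiment is elav-Gal4 knockdown with Gal80 in the VGAT-Gal4 cells. If the phenotype disappears, those neurons are required for essentially all of it, and VGAT-Gal4 was probably just weaker. If roughly half remains, another population contributes. Confirm suppression with UAS-GFP, co-staining for GABA and Dilp2, since incomplete Gal80 coverage would also leave a partial effect.

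While building that stock, I'd cross the hairpin to nSyb, ChAT, dimm and Dilp2 drivers, repeating elav and VGAT alongside. Add Gad1-Gal4, which spares IPCs but is also only partly GABA-positive. Use four-hour egg collections, 30 to 40 larvae per vial and five or six vials per genotype, weighing the sexes separately. Treat vials as replicates and compare the elav and VGAT effects directly, with confidence intervals, because the gap may be less certain than it looks. Confirm with a second hairpin if you haven't already.

Record pupariation time and pupal volume in sibling vials too, since larvae weighed at a fixed age can be lighter simply because they're delayed.

If Dilp2-Gal4 gives an effect, IPCs may explain your VGAT result, so subtract them with Dilp2-LexA and LexAop-Gal80 and look for rescue. If a separate population gives an effect, combine its driver with VGAT-Gal4 and see whether you recover the full 24%. If none does, the requirement may be distributed, and restoring the receptor in selected populations in a mutant would be my fallback.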